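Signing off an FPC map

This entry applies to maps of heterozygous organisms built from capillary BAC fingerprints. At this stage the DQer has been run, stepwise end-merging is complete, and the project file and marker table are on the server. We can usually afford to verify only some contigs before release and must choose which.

1. Rank contigs by questionable (Q) clones divided by total clones, because strong false joins from the initial build survive the DQer and escape merge audits.
2. Inspect those above about 20% first. Surviving a stricter rebuild does not clear them, since chimeras often do.
3. Anchor clones by end sequences or mapped single-copy markers, because Q clones prove nothing alone. Split where two or more clones support each of two separate regions.
4. Test random low-Q contigs too and compare confirmation rates, since this threshold is weakly established and other labs' results vary.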